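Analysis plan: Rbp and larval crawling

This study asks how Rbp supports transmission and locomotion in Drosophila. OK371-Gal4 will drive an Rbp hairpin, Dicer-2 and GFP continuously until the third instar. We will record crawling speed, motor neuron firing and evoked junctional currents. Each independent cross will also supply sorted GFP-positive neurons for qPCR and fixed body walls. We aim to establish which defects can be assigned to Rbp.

The primary validation outcomes will be Rbp, unc-13, cac and Rim expression. Rbp RNAi can lower these partners, with Unc-13A loss approaching that of direct knockdown, so confirming Rbp depletion cannot establish a single-gene effect.

Because firing and crawling also depend on excitability, secondary outcomes will be Shaker, Shab, Hk, qvr and SKIP, with para included to detect a general decline. GFP and Dicer-2 transcripts will check transgene expression. Controls will carry identical transgenes with a non-targeting hairpin at the same site.

Relative expression will equal E^(control Ct − knockdown Ct), where E is the per-cycle amplification factor, divided by the corresponding geometric mean for αTub84B and EF1α. Replication will be sized to resolve a 30% decrease. Partners will be declared preserved only when the lower confidence limit exceeds our chosen margin of 0.70.

Decreases will be checked by summed immunofluorescence within Brp-defined active zones and retested with a non-overlapping hairpin, since existing evidence is limited. If a partner falls, we will attribute defects to a combined perturbation until partner restoration separates the contributions.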